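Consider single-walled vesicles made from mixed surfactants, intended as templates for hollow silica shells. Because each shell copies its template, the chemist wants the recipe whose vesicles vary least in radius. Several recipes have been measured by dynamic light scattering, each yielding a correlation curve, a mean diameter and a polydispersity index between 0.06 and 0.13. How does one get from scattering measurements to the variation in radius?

Each particle contributes a decay exp(−Γt), weighted by its scattered intensity, with Γ inversely proportional to hydrodynamic radius. Expanding the normalized sum gives ln g₁ ≈ −⟨Γ⟩t + μ₂t²/2, and the index is PDI = μ₂/⟨Γ⟩². Width thus enters only as a slight curvature, which aggregates distort and dim, small particles hardly affect. Consequently, PDI below 0.1 cannot prove narrowness, close values can be misordered, and √PDI is an unreliable width.

X-rays offer a more direct signature. A thin shell of mid-membrane radius R scatters approximately as [sin(qR)/(qR)]², where q is the scattering vector's magnitude. Minima fall at q = nπ/R, so differing radii fill in one another's minima. Fringe damping therefore measures spread.

It follows that one should record small-angle X-ray scattering from dilute samples to below π/R, fit distinct Gaussian distributions for radius and thickness, and compare recipes by σR/R, the relative standard deviation of radius. Instrumental smearing also fills minima and must be modeled. Small micelles contribute little here either, so every recipe also needs transmission electron microscopy, preferably cryogenic.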